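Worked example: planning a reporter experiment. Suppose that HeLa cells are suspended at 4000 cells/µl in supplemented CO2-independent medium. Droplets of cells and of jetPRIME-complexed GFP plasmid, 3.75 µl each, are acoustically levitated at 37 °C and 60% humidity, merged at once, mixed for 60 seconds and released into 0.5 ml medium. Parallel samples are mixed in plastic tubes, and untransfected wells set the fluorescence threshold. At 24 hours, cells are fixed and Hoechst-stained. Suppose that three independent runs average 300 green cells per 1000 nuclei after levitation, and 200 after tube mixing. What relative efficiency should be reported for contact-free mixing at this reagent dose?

The obvious reading is that levitation transfects 30% of cells and tube mixing 20%, giving a relative efficiency of 30/20 = 1.5.

Evaporation could undo this. A small droplet hanging in warm air loses water, and if it shrank by a third or a half, the cells would meet much more concentrated salts and complexes than those in the tube. The difference might then reflect osmotic stress or reagent concentration.

How much water can be lost in the time available? The merged droplet holds 7.5 µl, so its radius is about 1.2 mm. At 37 °C and 60% humidity, evaporation cools its surface by several degrees, which slows further loss. A rough estimate for vapour diffusing into still air is 0.1 µl per minute. Acoustic streaming speeds this up, so allow two or three times as much. Because the droplets are merged at once and released after 60 seconds, the total loss is roughly 0.1–0.3 µl, or about 1–4% of the volume.

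That would take a solution at 300 mOsm/kg to around 310 mOsm/kg, a change that HeLa cells readily tolerate. The complexes become more concentrated by the same few percent, while the amount of DNA per cell stays the same. Release into 0.5 ml then dilutes the droplet nearly 70-fold, ending even this slight exposure. Evaporation would matter if the droplet were held for tens of minutes, but one minute's loss cannot plausibly account for half as many green cells again.

The straightforward calculation therefore holds. Report that, at this reagent dose, contact-free mixing gave 1.5 times the transfection efficiency of tube mixing: 30% versus 20% GFP-positive cells at 24 hours, a gain of 10 percentage points, with the spread across the three runs shown alongside.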